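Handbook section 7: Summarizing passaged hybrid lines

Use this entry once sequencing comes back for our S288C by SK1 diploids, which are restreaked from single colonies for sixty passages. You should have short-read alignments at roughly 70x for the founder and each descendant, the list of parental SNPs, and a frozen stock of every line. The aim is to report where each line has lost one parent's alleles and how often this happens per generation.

1. Restrict the markers to those heterozygous in the founder and callable in all descendants, so that every line is judged on the same sites.

2. Locate runs of consecutive markers homozygous for one parent. Inspect their depth, because deletions and chromosome loss also remove alleles. Normal depth does not prove that the genotypes are right.

3. Require ten SNPs per run before joining any neighbors. **This step matters most.** Across tens of thousands of markers, occasional errors can rival the few real events. Adjacent sites share reads and misalignments, so runs of two or three are especially doubtful, even after unique mapping and indel realignment. Use marker number, since a physically tiny tract can be well supported.

4. File shorter runs as unconfirmed. Give them no mechanism and leave them out of rates, which they could inflate.

5. Sporulate several passaged lines and sequence four sister spores from each, because haploid calls are more dependable. A true tract gives 4:0. A 2:2 pattern, or 3:1 from meiotic conversion, reveals retained heterozygosity.

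6. Calculate contradicted tracts divided by tested tracts for each SNP count. Adopt the lowest threshold with no contradictions at or above it. With n independent tracts passing and none failing, the 95% upper error bound is about 3/n.

7. Use that threshold for all similarly sequenced lines, even those without four viable spores, to keep counts comparable. Short tracts verified by spores or Sanger sequencing go in a separate table.

8. Divide accepted tracts by generations summed over lines, and show the result at several thresholds. Describe it as conservative, since k markers span about (k − 1) times the mean spacing and shorter events often escape. One tract may also reflect several repair events.

9. Recalibrate after changing the cross, depth, platform or caller. Support for ten is narrow, and your data may justify another value.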